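Anyone who sees a protein complex run as two halves on a native gel may conclude that it was already broken in the tube. Yet a complex treated with the cross-linker DSSO can split on the gel while staying whole in solution. Possibly the reagent weakens a contact, which electrophoresis then pulls apart. In general, a procedure can undo weak associations, and its work is then mistaken for a property of the sample.

**Worked case**

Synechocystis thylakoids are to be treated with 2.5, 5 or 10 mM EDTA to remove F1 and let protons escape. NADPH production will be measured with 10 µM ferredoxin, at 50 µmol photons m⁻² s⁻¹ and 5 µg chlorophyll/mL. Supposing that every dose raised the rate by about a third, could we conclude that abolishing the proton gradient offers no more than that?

Like the gel run, the EDTA treatment strains associations that we are assuming will hold. The vulnerable contact here joins the membrane to its phycobilisome antennae, which are known to come away with F1. Higher doses therefore relieve more backpressure but leave less capacity to gather scarce light. The resulting plateau understates the gradient's effect, and the conclusion would be wrong.

The protein complex needs only a gentler measurement, but these membranes have really lost something, and it must be replaced. After stripping with 10 mM EDTA, wash twice in buffer with 10 mM MgCl₂. For stripped and control membranes alike, combine 5 µg chlorophyll per milliliter with purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. Incubate for 20 minutes in darkness at room temperature, pellet, and assay. Expect stripping now to roughly double the rate, matching reconstituted, unstripped membranes uncoupled with 5 µM FCCP.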